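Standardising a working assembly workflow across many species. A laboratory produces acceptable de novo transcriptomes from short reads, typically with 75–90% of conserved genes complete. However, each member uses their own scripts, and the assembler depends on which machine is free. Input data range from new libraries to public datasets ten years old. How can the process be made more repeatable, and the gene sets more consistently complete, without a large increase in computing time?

I would put one fixed workflow into Nextflow or Snakemake, with versioned containers and a sample sheet recording species, read length and strandedness. Declare memory requirements so that jobs wait for a suitable machine, and the hardware no longer chooses the assembler. Before writing your own, look at nf-core/denovotranscript, which covers much of this.

Start with fastp, removing adapters, trimming gently and discarding reads under about 35 bases. For older public data, check quality encoding and pairing, and verify strandedness by mapping a subsample to a quick assembly, because metadata are often wrong. Pool libraries across tissues and stages within each species. Above roughly 100 million pairs, normalise to 50 to 100-fold coverage, keeping the full reads for quantification.

Make rnaSPAdes the default, since it is fairly fast and chooses k-mer sizes from read length. The most dependable improvement in completeness comes from merging different assemblies, so add one economical assembler such as RNA-Bloom and reduce the combined set with EvidentialGene. Keep its alternative transcripts as well as the main set. If you pick SOAPdenovo-Trans as the economical one, give it reads corrected with Rcorrector and trimmed with a Q15 sliding window, since it can lose many genes on gently trimmed reads. Trinity is a good addition for difficult species, but running it routinely would consume much of your computing budget.

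Have every run report BUSCO with a fixed version and appropriate lineage, read mapping rate and a contamination screen. Score BUSCO before and after reduction, and investigate losses above two or three percentage points. Avoid stringent expression filters, which remove real genes.

Test the workflow on three or four existing datasets, including your oldest and worst, and compare completeness and CPU hours. If merging gains only a point or two, reserve it for assemblies below a threshold such as 85%. Many fragmented genes suggest shallow or degraded libraries, whereas many missing genes often reflect narrow tissue sampling, which needs more varied reads. Finally, give one person responsibility for releases and keep a small test dataset to rerun after every change.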